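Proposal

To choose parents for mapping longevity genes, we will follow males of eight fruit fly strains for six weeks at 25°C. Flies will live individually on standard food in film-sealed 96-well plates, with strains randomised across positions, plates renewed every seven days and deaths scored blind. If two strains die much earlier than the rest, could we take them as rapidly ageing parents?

Review

Edge effects would be the customary complaint, but randomised positions deal with those.

My concern is that genetically distinct groups are judged under just one husbandry regime. Treating them alike doesn't burden them alike, and the worst suited will look intrinsically inferior. Lung biologists face this when they give stem-cell-derived cells the fibroblasts that tissue-derived cells need: the derived cells lose identity markers and seem a poorer match than they are.

Here the potential burden is seven days in a closed well of moist food. Your two strains might simply tolerate that badly, and you could spend the project mapping susceptibility to the housing. Early death alone would not establish rapid ageing.

Over several weeks, these wells appear to endanger flies through condensed droplets rather than dried food, although condensation hasn't been isolated as the cause. Strains differ in tolerance, and those that fail on weekly changes survive better with changes every 2–3 days. Larger wells are no substitute and may harm older flies.

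Please renew all plates on Monday, Wednesday and Friday. Before choosing parents, compare that schedule with weekly plates and conventional vials for the full six weeks, noting wet or stuck corpses. Choose only strains whose disadvantage persists both with frequent changes and in vials.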